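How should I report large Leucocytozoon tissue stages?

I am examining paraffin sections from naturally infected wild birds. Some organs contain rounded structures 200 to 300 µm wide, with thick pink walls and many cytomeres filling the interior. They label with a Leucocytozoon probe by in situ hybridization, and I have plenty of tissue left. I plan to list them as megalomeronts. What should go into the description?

Best answer: Ordinary meronts, usually under 50 µm each, can pack a blood vessel so tightly that the whole resembles one encapsulated megalomeront. Your probe identifies the parasite without staging it, and a collagen stain can color either kind of wall. First find out whether that wall belongs to a vessel.

1. Cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin immunohistochemistry. Search extra levels for a central body, meaning a greatly enlarged host nucleus.

2. Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against normal vessels on the slide. Look for labeled smooth muscle or pericytes in or just around the wall.

3. Check for an inner lining of flat to cuboidal host cells, which may hold tiny, probe-positive parasites in vacuoles.

4. Look for erythrocytes within an intact wall, branches, and connections to infected capillaries.

5. Check for poorly separated, grape-like meronts with their own cytomeres, typically pale at the edge and dark centrally.

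When actin and vascular anatomy agree, write "intravascular meront cluster," give the diameter as a cluster measurement, and note occlusion, gliosis or inflammation. Write "megalomeront" for one enlarged host cell with a central body. Otherwise, use "large exo-erythrocytic structure, stage undetermined."

No feature suffices alone, since capsular myofibroblasts can express actin and ruptured megalomeronts can admit blood. Ignore a negative endothelial marker unless normal vessels stain. Use separate genus-specific probes in coinfections, because Haemoproteus megalomeronts lack central bodies. Leucocytozoon caulleryi in chickens is also an exception, as its megalomeronts can mature extracellularly in groups.

These criteria rest on very little material, and the lining is only presumed to be endothelium, so confirm that several features persist through your own serial sections.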